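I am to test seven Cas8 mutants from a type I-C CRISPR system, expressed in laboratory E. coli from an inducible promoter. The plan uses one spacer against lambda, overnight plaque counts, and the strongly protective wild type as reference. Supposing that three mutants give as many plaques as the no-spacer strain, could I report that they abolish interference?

I would be trusting a blank result from a method proven only on a powerful example. Anything beneath its threshold would look identical to zero. Staining for tumour cells in blood has this weakness: antibodies validated on a brightly staining line miss most cells that carry little of the marker.

My three mutants might be the faint cells, and "abolish" would overstate their defect. In type I-E, plaques can hide residual interference that transformation detects, despite the parent's much bigger effect on phage. For I-C, that is only a suspicion.

I'll induce first, make competent cells, and introduce about 10 ng each of target, verified escape-mutant and empty plasmids, across three independent batches. Alongside wild type and no-spacer cells, I'll run a known weakened control through both assays, which should show whether transformation is more sensitive here. A reproducible deficit confined to the target will mean activity. Otherwise, provided the weakened control registers, I'll report "undetectable under these conditions".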